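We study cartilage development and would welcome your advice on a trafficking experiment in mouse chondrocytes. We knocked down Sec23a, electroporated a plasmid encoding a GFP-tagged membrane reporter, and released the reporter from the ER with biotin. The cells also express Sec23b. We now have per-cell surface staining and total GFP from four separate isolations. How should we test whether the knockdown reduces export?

Analyze by expression level, and keep the brightest healthy cells. Sec23b may cover light loads, so trimming or pooling could conceal a defect.

For each isolation, call the top fifth of control GFP values high, halve the rest, and use those boundaries for both conditions. Score cells by unsaturated, background-corrected surface/total signal. Report R = knockdown median / control median for every class, testing log R against zero across isolations with high as primary.

This pattern is not established in chondrocytes, so check whether transport-versus-expression curves diverge. A defect at high load would not prove that endogenous cargo is affected.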